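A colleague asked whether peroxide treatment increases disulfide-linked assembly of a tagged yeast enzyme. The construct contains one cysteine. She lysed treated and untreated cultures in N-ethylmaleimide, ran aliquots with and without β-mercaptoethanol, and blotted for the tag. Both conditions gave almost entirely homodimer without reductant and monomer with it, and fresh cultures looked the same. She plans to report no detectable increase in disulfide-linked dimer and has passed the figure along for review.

Her reading is sound. Matching non-reduced lanes can mislead when a protein has many cysteines, because subunits held by few or many disulfides migrate together, and it takes partial reduction to distinguish them. With one cysteine per subunit, each dimer has exactly one linking disulfide, leaving no hidden degrees of crosslinking for a reductant series to reveal. She should calculate dimer/(monomer + dimer) in the non-reduced lanes, show the variation between cultures, and report as planned, noting that the enzyme was already almost fully dimeric without treatment.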